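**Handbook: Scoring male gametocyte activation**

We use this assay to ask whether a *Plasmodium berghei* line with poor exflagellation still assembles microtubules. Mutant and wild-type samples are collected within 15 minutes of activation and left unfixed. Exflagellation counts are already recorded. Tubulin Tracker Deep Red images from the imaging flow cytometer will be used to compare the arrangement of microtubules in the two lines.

Stain these cells directly. Poor dye entry is a concern in intact ookinetes at about 24 hours, which need brief lysophosphatidylcholine treatment and even then label only in part. These samples are collected minutes after activation, and activating males and male gametes take up the dye unaided. Permeabilizing them would add handling with no expected benefit.

1. Supplement PBS with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. Prepare this beforehand, because male development is rapid.
2. Harvest both lines on the same schedule. Unfixed cells can continue developing, so unequal handling times could resemble a phenotype.
3. Add Tubulin Tracker at 1:2000 in that buffer, together with Cy3-conjugated anti-P25, and leave for 45 minutes at room temperature. The antibody helps identify activated females as P25 appears on their surface.
4. Move the cells into Dulbecco's PBS lacking calcium and magnesium, strain through 40 µm mesh to prevent blockages, and acquire both lines with the same settings.
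5. Identify cells from their images and shape, independently of tubulin brightness, so that poorly assembling cells remain in the analysis. Do not require P25 positivity, which would discard males.
6. Inspect wild type first. Evidence on stage-specific staining is limited and experience differs among labs, so confirm that your own activating males show clear microtubule structures.
7. Compare patterns between lines and give the proportion labeled. Confirm a suspected assembly defect by fixed-cell immunofluorescence or electron microscopy, since dye intensity alone does not measure polymer.

Direct staining also serves for females and zygotes up to 4 hours. If the project extends beyond that point, compare treated and untreated aliquots, because the time at which dye entry becomes restricted is unknown.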